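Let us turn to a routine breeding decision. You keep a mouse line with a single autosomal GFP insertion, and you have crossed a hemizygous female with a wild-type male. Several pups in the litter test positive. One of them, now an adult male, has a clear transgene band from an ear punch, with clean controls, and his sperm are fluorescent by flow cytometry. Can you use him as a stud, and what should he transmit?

Transgenic littermates matter when fetuses share a circulation, as marmosets do. There, a sibling's blood cells can make a non-carrier's skin test positive, and even his sperm may glow, so you need PCR on sperm and on fibroblasts cleared of blood cells. But this is a mouse, and mouse littermates normally have separate circulations. His ear punch reports his own genotype. Accept it and pair him with a wild-type female. Since he inherited one hemizygous insertion, expect about half the pups to carry it, and genotype them by ear punch as usual.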